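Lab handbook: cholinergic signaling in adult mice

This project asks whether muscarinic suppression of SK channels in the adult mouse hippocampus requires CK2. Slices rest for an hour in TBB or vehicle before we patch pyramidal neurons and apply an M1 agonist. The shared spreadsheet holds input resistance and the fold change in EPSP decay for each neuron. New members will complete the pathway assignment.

Every TBB baseline here was recorded after drug exposure. CK2 inhibitors can prolong EPSPs independently of SK, so a small fold change may reflect a ceiling while channel suppression continues. Input resistance will not reveal this.

1. Incubate slices for at least an hour in vehicle, 10 μM TBB, 10 μM TMCB or 200 nM Go6976. TMCB cross-checks TBB, and Go6976 tests PKC.
2. Switch to perforated-patch voltage clamp (80 μg/ml gramicidin, potassium-based internal), because measuring current bypasses the ceiling. This change matters most.
3. Add 1 μM TTX and 10 μM XE-991 to remove sodium and KCNQ currents.
4. Step from −50 to +10 mV for 100 ms and back to evoke an outward tail. Measure it at baseline, in agonist and in 100 nM apamin, which defines the non-SK remainder.
5. Compare F = (I_agonist − I_apamin)/(I_baseline − I_apamin) against vehicle, with confidence intervals. Inhibiting a necessary kinase pushes F toward 1, although somatic recordings may miss spine regulation.
6. Follow raw decay during a 30-minute TBB wash-in, with and without apamin, because reports conflict and our mice may differ.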